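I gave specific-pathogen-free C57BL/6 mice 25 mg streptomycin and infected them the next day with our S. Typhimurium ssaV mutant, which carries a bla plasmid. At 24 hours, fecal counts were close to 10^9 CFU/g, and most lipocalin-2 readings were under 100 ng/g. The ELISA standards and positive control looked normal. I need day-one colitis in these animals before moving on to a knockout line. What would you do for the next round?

Switch your pretreatment to ampicillin, giving 20 mg of the sodium salt in 50 µL sterile water as a single oral gavage 24 hours before the usual 5 × 10^7 CFU. Streak your stock on ampicillin first to make sure it has kept its resistance, because some drug will linger in the gut.

Your readings are believable. An ssaV mutant lacks SPI-2 secretion, and after streptomycin such strains can colonize fully while causing hardly any early colitis, even with SPI-1 working. The outcome depends on which resident microbes survive. Ampicillin leaves a different community and can raise day-one lipocalin-2 roughly a hundredfold.

That figure rests on limited evidence, so try a few of your own mice first. You want little or no lipocalin-2 immediately before infection, then values comfortably over 200 ng/g at one day, backed by cecal histology. Bacterial counts should stay about where they are.

When you add the knockouts, use littermate controls and give everyone ampicillin. Your streptomycin animals cannot serve as their comparison group.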